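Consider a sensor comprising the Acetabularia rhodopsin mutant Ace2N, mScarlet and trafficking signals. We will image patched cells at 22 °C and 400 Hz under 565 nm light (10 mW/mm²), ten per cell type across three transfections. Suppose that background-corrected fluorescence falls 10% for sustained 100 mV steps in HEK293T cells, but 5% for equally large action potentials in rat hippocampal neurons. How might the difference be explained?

Let's draw a long voltage step beside a spike. The step gives the sensor time to settle, whereas a spike at 22 °C is roughly 2 to 3 ms wide and stays near its peak only briefly. Sensors of this kind have a fast response of roughly a millisecond plus a slower component, so we lose some amplitude there. Each 2.5 ms frame then averages the peak with its flanks. If we keep roughly 70% at each stage, 10% becomes about 5%.

Now suppose that explanation proved wrong despite clean recordings. What could we have missed? The rhodopsin might pump protons under the 565 nm light and shift the voltage. But the Ace2N mutation neutralises the proton acceptor and largely abolishes steady pumping. We would also need an error of tens of millivolts, and our electrodes already tell us that both excursions are 100 mV, so we can dismiss this.

What the electrodes cannot see is sensor trapped inside neurons, which adds unresponsive fluorescence that survives background subtraction. To explain the whole gap, the responsive share of fluorescence would have to be half that in HEK293T cells. With trafficking signals included, and some retention in HEK293T cells too, that is less likely than the temporal losses we already expect.

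We should therefore attribute the difference mainly to sensor kinetics and frame averaging, with no need to invoke lower voltage sensitivity in neurons. Replaying a recorded spike in voltage-clamped HEK293T cells at the same frame rate should give close to 5%.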